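When you fit Lotka-Volterra models to microbiome time series using log-ratios of relative abundances, you treat total load as constant. Load multiplies only the interaction term, so you might expect varying load to distort interactions most. Yet when load varies widely, growth rates can lose essentially all agreement with a fit to absolute abundances. Interactions hold up fairly well, and perturbation effects agree best. The growth-rate disagreement is known from a single antibiotic-treated mouse dataset.

This applies to ridge fits of mouse gut communities with few modeled taxa, and isn't established for human or more diverse communities. With nearly steady load, all three parameter classes can agree closely, as usually expected. For forecasting composition in these mouse communities, the log-ratio model remains a sound choice, because it predicts relative abundances better than the absolute model, even when load varies.

The likely reason for the disagreement is that swings in load break the constant-load approximation. However, sparse data could also leave growth rates poorly determined. Because proportions sum to one, the regularization penalty decides how the fit divides change between growth and interactions. The following checks help whichever cause is at work.

1. Start with a reference taxon that is always present and whose log relative abundance changes least. Re-express perturbation effects against the taxon steadiest during the perturbation. This may recover the signs of strong absolute effects while missing weak ones, though the evidence is a single network. Check signs against an absolute fit or independent experiments. Don't count on it to rescue growth rates, since reference choice barely affects the accuracy of relative parameters in simulations.
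2. Refit while dropping subjects and varying the growth and interaction penalties. Set aside coefficients that change sign or rank.
3. If you have total loads, divide them by their mean and fit the absolute model on that scale. Use ridge for both models, since elastic net can zero out different coefficients in each. Subtract the reference taxon's parameters from those of the other taxa, then correlate the two fits separately for growth, interactions and perturbations. Agreement shows consistency between models, which doesn't prove either correct.

Compute the variance of mean-scaled load and leave growth rates uninterpreted when it is near or above 1. Below 1, expect interactions and perturbation effects to agree well. That cutoff is a rule of thumb, so a lower variance is not an all-clear for growth rates.

At any variance, interpret only the parameter classes that stay stable on refitting and agree with the absolute fit. If you have no load measurements, report stable interactions and perturbation effects as relative to the reference, and measure load before resting a conclusion on growth rates.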